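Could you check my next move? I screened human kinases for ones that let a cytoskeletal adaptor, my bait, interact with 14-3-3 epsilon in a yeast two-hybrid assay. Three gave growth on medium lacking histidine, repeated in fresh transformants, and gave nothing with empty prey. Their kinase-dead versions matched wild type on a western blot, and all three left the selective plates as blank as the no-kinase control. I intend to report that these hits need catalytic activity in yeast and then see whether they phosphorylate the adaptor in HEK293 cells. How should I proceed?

Colonies appear in this assay when the added kinase brings bait and prey together, which it can do by creating a phosphorylated docking site, by holding both proteins, or by doing both. Interpretation gets difficult when a dead mutant still supports growth, because a physical bridge can then conceal a catalytic contribution. Your dead mutants are expressed and give no growth, so nothing is being concealed that way. Your reading is right, and the ordinary follow-up applies.

1. Record all three as requiring activity in yeast. Your repeats and empty-prey plates already supply the necessary controls.
2. Check by co-immunoprecipitation whether the active and dead forms bind 14-3-3 epsilon. This only helps set the order of later work.
3. Transfect HEK293 cells with the adaptor plus active kinase, dead kinase or empty vector, and confirm comparable expression. Immunoprecipitate the adaptor, then divide its phosphoprotein stain signal by its total protein signal.
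4. Incubate equivalent lysates with immobilized recombinant 14-3-3 epsilon, and measure bound adaptor relative to input.
5. Advance each kinase whose active form raises both measurements over both controls by more than the variation between replicates. Write "not detected" for a negative, since the stain can miss one new site on a heavily phosphorylated protein.
6. Titrate active and dead kinase in an assay of the adaptor's function, beginning with any candidate that does not bind the prey.

Describe the kinases that pass as candidates, since these experiments rely on overexpression. To go further, you would use a non-phosphorylatable adaptor mutant to establish the site, purified proteins to show direct phosphorylation, and depletion of the endogenous kinase to test its normal role.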